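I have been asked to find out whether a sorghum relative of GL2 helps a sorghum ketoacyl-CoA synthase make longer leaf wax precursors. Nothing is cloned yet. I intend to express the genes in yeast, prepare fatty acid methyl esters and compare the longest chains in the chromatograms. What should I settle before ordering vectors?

The longest fatty acid in a yeast profile can depend on how the genes were expressed. In INVSc1, maize ZmKCS5 with GL2 merely boosts existing chains under GAL1 (galactose, 48 hours), yet makes new 30:0 under GPD (glucose, 72 hours). That isn't established for sorghum, but I have no reason to build in the same risk of missing extension. I'll order high-copy GPD vectors and grow the pair, each single gene and the empty-vector control in wild-type diploid INVSc1, using selective glucose medium for three days at 30°C.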